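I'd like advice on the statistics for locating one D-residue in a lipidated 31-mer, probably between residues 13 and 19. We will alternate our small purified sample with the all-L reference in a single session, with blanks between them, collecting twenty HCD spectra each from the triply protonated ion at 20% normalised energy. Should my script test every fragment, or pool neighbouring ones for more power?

Drift would be most people's concern, but alternating the samples within one session takes care of that reasonably well.

My concern is that you are choosing a test for data whose information content has been decided upstream. If an acquisition setting leaves two samples looking alike at the relevant place, no regrouping of the numbers will recover the distinction.

Your triply protonated precursor may be such a setting. In the one peptide of this type for which the behaviour is known, it yields plenty of fragments without betraying the site. The cause hasn't been identified. Either script could then return nothing, or tempt you to promote a chance fluctuation.

Acquire from 4+ instead, because that precursor does reveal central sites. Then leave the fragments unpooled and keep their charges apart. Normalise each spectrum to its summed matched b and y ions, and t-test sample against reference for each doubly charged y ion. Take the strongest significant increase. If it were y13, for example, cleavage would be after residue 18, making 17 and 18 the candidates within a window of about three residues. Check that two independent reference runs give differences near zero.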